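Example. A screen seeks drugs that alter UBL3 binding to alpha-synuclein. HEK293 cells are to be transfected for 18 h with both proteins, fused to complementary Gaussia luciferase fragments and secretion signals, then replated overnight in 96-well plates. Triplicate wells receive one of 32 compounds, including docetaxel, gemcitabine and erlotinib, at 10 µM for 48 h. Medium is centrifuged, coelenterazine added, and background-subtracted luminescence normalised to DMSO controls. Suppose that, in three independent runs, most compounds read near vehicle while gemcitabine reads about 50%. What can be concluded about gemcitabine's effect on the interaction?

Your readout is reporter accumulated in the medium, so it depends on how many cells are secreting, and for how long, as well as on binding. Normalising to DMSO does not correct for this. Gemcitabine typically stops proliferation at nanomolar to submicromolar concentrations, so 10 µM should arrest DNA synthesis within hours and may kill cells by the second day.

As a rough estimate, control cells doubling every 24 h quadruple over the treatment, averaging about 2.2 times their starting number. Arrested cells stay at their starting number and would give about 45% of the control signal with binding unchanged. Plasmid dilution and confluence in the controls would narrow that gap, while cell death would widen it. The effect is therefore easily the size of your hit, and it would recur in every run. Even a normal docetaxel reading would not exclude it, since the drugs differ in how and when they affect cells.

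Direct luciferase inhibition is also possible, but there is little reason to expect it from this nucleoside analogue at 10 µM. Adding the drug to harvested control medium would check it.

You can conclude only that gemcitabine halves the secreted luminescence, and the likeliest cause is fewer productive cells. Measure viable cell number in the same wells and run intact secreted Gaussia luciferase under identical treatment. If those fall in proportion, drop the hit. If the split signal falls further, with both fusion proteins still present at comparable levels, test binding by co-immunoprecipitation after a shorter exposure.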